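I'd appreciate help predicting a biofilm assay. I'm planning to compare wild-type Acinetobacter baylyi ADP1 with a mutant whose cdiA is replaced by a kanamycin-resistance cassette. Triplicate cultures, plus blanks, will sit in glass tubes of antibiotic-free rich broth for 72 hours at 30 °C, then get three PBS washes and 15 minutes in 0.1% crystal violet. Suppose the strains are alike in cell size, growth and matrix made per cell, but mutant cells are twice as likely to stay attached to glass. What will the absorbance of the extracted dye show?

Crystal violet binds cells and matrix, so the extracted dye reports how much material remains on the glass after washing. A mutant could score higher just by producing more cells, but you have specified equal growth, size and matrix per cell, which removes that explanation. With no antibiotic in the broth, the cassette gives no selective advantage either.

The other question is whether twice the retention gives twice the signal. After 72 hours, some cells will be attached to one another instead of directly to glass, and crowding at the air–liquid line could compress the difference. Erasing it would require both strains to saturate the available surface despite three washes, and nothing here suggests that. Very dark extracts can also exceed the reader's linear range, which dilution fixes.

Expect the mutant to give higher absorbance, roughly twice the wild-type value after blank subtraction, or somewhat less if the surface becomes crowded. Rinse away unbound dye, extract in equal volumes that cover the whole stained ring, and read at about 570–595 nm. Under your assumptions, the increase reflects better attachment.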